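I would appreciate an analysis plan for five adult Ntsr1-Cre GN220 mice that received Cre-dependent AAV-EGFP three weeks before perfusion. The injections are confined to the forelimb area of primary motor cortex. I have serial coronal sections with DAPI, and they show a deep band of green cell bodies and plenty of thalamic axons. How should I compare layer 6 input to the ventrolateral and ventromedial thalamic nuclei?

You can treat this as ordinary layer 6 corticothalamic tracing. The identity of Ntsr1-Cre cells becomes a concern in medial prefrontal cortex, where labs report mixed results and users must check whether they have labeled layer 6 or accumbens-projecting layer 5a cells. Your injections are confined to primary motor cortex, where the line labels the conventional population. The deep band and thalamic axons fit that expectation.

1. Do the routine injection check in each mouse. Use DAPI to see that the cell bodies sit in the deep cortex above the white matter, and record the center and spread of the labeling.
2. Immunostain EGFP in an evenly spaced series through the thalamus, because native fluorescence misses thin axons. Choose a spacing that gives several sections through each nucleus, and process all animals together.
3. Outline the ventrolateral and ventromedial nuclei using DAPI and an atlas. Hide the green channel while drawing, so that the axons do not influence your borders.
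4. Collect confocal stacks at systematically spaced positions within each outline. Keep the objective, optical step and acquisition settings constant, and avoid choosing fields for their brightness.
5. Trace the axons in each stack, applying one consistent rule to exclude thick bundles that are only passing through. Calculate density as total axon length divided by imaged volume.
6. Divide ventrolateral density by ventromedial density within each mouse. Raw densities depend on how many neurons took up the virus, so this ratio is more comparable between animals.
7. Plot all five ratios, treating the mouse as the unit of replication, and show the injection maps alongside them.

You can then report the result as the relative density of layer 6 axons from forelimb motor cortex in the two nuclei. Nothing here calls for an additional cohort or a different driver line.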